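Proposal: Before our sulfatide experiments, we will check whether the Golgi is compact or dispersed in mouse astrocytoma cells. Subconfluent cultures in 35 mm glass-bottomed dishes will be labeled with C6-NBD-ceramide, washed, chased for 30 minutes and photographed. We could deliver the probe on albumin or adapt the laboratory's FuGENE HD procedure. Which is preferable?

Review: A lipid is loaded and the medium later discarded, so signal could be lost at either end. Poor delivery matters when the carrier suits the cargo badly, and discarding matters when it removes something that must be counted.

Both apply to NBD-sulfatide turnover. That lipid is anionic, and 5 nmol in 1.5 µL methanol with 1.5 µL FuGENE HD per dish gives three to four times albumin's uptake, probably through charged complexes. Its products largely leave the cells and must be measured in the chase medium.

Your probe, however, is uncharged ceramide, whose albumin complex is the textbook Golgi stain, and you need only the organelle's shape. Choose albumin. Label in the cold as usual, wash, warm to 37 °C for 30 minutes, replace the medium and take your photographs.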